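You might conclude that stretch cannot raise protein synthesis in isolated mouse muscle, if you only ever bathed it in buffer with glucose and amino acids. You would be wrong. In complete culture medium, synthesis rises, possibly thanks to additional nutrients, though we don't know which.

You might likewise discard a Corynebacterium mutant that makes little lactic acid, because it grows badly in oxygen-limited fermentors. Yet urea restores its growth, perhaps by supplying nitrogen or carbon dioxide. Both times, you would have judged the biology when the provisions were at fault.

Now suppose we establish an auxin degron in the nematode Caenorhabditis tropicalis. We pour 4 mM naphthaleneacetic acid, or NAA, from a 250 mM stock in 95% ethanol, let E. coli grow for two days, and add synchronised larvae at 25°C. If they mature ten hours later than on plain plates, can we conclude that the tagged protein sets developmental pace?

Notice that we are measuring performance while assuming adequate nutrition. A living thing that lacks supplies will underperform however sound its machinery. The lawn corresponds to the bath or the broth, and late maturation to the flat synthesis or feeble growth. We could be awarding our protein a delay caused by hunger. The difference is that no ingredient was omitted, so we must examine what was added.

On C. elegans plates at this dose, ethanol-dissolved NAA, just like natural auxin, IAA, supports poorer lawns than its potassium salt, K-NAA, in water. The evidence is thin and the reason unknown, but form and solvent are variables in their own right. Whether this slows our species needs checking.

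So compare identically seeded lawns on plain, auxin and 1.52% ethanol plates, and even out differences with equal portions of concentrated bacteria. Then time development on both K-NAA and IAA, since phenotypes can differ and neither is always the stronger. Include solvent controls and untagged worms, which should escape a delay that really comes from depletion.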